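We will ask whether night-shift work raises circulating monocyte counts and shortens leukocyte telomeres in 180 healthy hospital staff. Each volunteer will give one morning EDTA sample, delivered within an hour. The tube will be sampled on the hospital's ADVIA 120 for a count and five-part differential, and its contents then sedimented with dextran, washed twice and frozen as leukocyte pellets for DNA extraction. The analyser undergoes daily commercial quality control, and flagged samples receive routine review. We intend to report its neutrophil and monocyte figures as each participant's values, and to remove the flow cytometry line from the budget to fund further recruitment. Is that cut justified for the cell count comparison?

What you need is for the analyser's monocyte figure to track the true count equally well in night and day staff. The ADVIA 120 separates neutrophils from monocytes largely by size and peroxidase staining, so my first thought is whether that staining could mislead in your volunteers. In someone with myeloperoxidase deficiency, neutrophils stain weakly and can be counted as monocytes or large unstained cells, which commercial controls would never reveal. But marked deficiency is rare enough that you would probably have no cases among 180 people. It also gives a conspicuous pattern that your review of flagged samples should catch, and I see no reason for it to cluster among night workers.

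Could handling distort the numbers? Cells change as EDTA blood ages, but delivery within an hour leaves little time for that. Dextran sedimentation and washing can lose cells unevenly, but they happen after the count, so they can only affect the material used for telomere measurement.

Monocytes are also counted less precisely than neutrophils, and analysers can show a modest offset from antibody-based counts. With everyone on one instrument, an offset should largely cancel, and the imprecision should be small beside differences between people, which extra recruitment helps you overcome. Flow cytometry would add monocyte subsets, but you are asking about the total.

That leaves what a morning sample means for someone who has just worked all night. Leukocyte counts vary with sleep and body clock, so a difference could reflect the previous night as well as a lasting change. Flow cytometry would record that same difference, though, so keeping it would not help with the interpretation.

I am fairly confident the cut is justified for this comparison. Go ahead with the ADVIA neutrophil and monocyte counts and put the money into recruitment.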